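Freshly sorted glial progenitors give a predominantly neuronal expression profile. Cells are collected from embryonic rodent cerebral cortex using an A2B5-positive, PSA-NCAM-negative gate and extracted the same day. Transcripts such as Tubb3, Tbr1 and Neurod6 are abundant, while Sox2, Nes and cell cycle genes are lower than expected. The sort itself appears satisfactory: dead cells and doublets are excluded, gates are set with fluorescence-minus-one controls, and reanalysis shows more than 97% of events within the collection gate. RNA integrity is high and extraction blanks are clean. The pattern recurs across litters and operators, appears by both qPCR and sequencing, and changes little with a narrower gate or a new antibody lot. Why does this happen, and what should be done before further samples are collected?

The gate is most likely collecting real neurons. In embryonic rat cortex, many postmitotic neurons are themselves A2B5-positive and PSA-NCAM-negative, and can outnumber the progenitors severalfold, so a narrower gate cannot remove them. Mouse may be similar but needs checking. Reanalysis and fluorescence-minus-one controls cannot reveal this, because neither tests cell identity.

Trypsin or papain may compound the problem by stripping the NCAM protein carrying PSA while sparing the A2B5 gangliosides. Age also matters, with about E15 best for this gate in rat. RNA from neuronal debris is less likely, as it would not readily explain the weak progenitor signal.

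Pause collection and use one litter for the following checks.

1. Stain freshly sorted cells for Tbr1, Tuj1, Sox2, Olig2 and Ki67 after a cytospin or brief attachment. Early dorsal progenitors can lack Olig2. A majority of neuronal cells confirms an identity problem. Mostly Sox2-positive or Olig2-positive cells would instead implicate debris, calling for a BSA cushion and extra washes.
2. Compare the current digest with gentle mechanical dissociation and a short Accutase treatment. Much of embryonic cortex should be PSA-NCAM-positive. If staining drops with the current enzyme, adopt the gentlest method that preserves it.
3. If staining is weak under every condition, titrate the PSA-NCAM antibody and review detection. The usual antibodies against both markers are mouse IgMs, so use direct conjugates.

Expect neurons to persist even with PSA-NCAM intact. To remove them, grow the sorted cells for about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2 and 10 ng/mL bFGF, passaging twice, as neurons attach and survive poorly there. Avoid PDGF-AA, which sustains them, and serum, which induces astrocytes. Culture can alter expression, so describe these samples as culture-expanded.

If the in vivo state matters, pilot single-cell sequencing or RNA-compatible fixation with sorting for Tuj1-negative cells, or change markers. Use PDGFRα for oligodendrocyte precursors, with the meninges removed, EGFR for late embryonic glial progenitors, or CD133 for radial glia in mouse. Move to a later age if the PDGFRα or EGFR populations are too rare.

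Resume once two independent preparations show mostly progenitors and almost no Tuj1-positive cells by staining, with progenitor transcripts enriched and Neurod6 strongly depleted relative to unsorted cells. The existing data should be treated as coming from a neuron-rich A2B5-positive fraction.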